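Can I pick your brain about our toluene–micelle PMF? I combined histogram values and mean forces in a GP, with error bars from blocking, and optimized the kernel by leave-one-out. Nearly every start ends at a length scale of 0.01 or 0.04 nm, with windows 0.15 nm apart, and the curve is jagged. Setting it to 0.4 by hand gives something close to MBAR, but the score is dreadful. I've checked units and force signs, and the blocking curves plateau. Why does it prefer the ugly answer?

Most likely because you've fixed the noise at the blocking errors. Blocking measures sampling error, but the residuals also contain kernel mismatch, binning error and unmodelled correlations. At 0.4 nm those misses are heavily penalized, so the optimizer shortens the length scale to chase them.

Replace the fixed errors with two unknown noise variances, one for histogram values and one for mean forces, and fit their logarithms along with the kernel from several starts. Expect noise above your blocking estimates. If this is the cause, the length scale should rise to around the window spacing or beyond, and the curve should approach MBAR. For final bands, sample all four parameters with broad priors, since optimizing tends to understate uncertainty.

While you're there, check that each window's histogram values have their own free additive constant, or use differences within each window. Otherwise the GP has to bend sharply to reconcile arbitrary offsets. Each mean force also belongs at the window's mean sampled position rather than the restraint centre.

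If it stays jagged, refit with only the mean forces, one per window. A rise to a few tenths of a nanometre implicates the histogram treatment. Neighbouring bins rise and fall together, so when you leave one out, a short kernel scores well by predicting their shared noise. Compute the bin values and mean force together for each time block, and add their covariance divided by the number of blocks to that window's fitted noise. Keep only a few well-populated bins, with many more blocks than observations. Then leave out whole windows, scoring their joint predictions.

If forces alone still give a short length scale, suspect slow changes in micelle shape, which can leave neighbouring windows inconsistent even when blocking plateaus. Repeat the worst windows from independent starts. If the residuals cluster at the headgroups, try a Matérn 5/2 kernel.

Failing that, a forces-only fit with the length scale bounded below at 0.15 nm is defensible, with bootstrapped bands and MBAR shown alongside.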